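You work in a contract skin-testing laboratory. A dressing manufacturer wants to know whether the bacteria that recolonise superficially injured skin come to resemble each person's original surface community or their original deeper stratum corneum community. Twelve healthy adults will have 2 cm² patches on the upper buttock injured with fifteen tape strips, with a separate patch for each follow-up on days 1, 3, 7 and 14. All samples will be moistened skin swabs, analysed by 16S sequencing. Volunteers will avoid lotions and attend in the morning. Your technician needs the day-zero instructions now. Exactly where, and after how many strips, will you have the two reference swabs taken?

The comparison requires two references that differ in depth and both contain a measurable bacterial community. The convenient design is to swab a patch, strip it fifteen times and swab it again. Its validity depends on whether anything other than depth could make the second sample look distinct.

The strongest rival is reagent contamination. Bacterial numbers fall steeply through the stratum corneum, and 2 cm² of dry buttock skin supplies little DNA even at the surface. Fifteen strips, chosen to injure the barrier, may remove most of the inhabited layers. A swab taken there risks failing or reporting mainly kit contaminants, although results differ between laboratories on whether the signal is lost by that depth. Recovering skin would then appear closer to the surface reference simply because the deep reference was nearly empty. The reference therefore need not match the injury depth.

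The opposite risk is sampling so shallowly that surface organisms still dominate. However, the first few strips remove loose squames and a disproportionate share of the surface load. About five should expose a deeper population while leaving useful biomass, although the exact depth varies with tape, pressure and volunteer.

Sampling itself could also distort the comparison. A wet swab removes and redistributes bacteria and changes tape adhesion, while swabbing a follow-up patch disturbs the residents that might repopulate it. Separate reference patches avoid both effects, and keeping them adjacent limits spatial variation. Lotions, time of day and repeated follow-up sampling are already addressed.

On day zero, swab two dedicated 2 cm² upper-buttock patches beside the follow-up sites: one unstripped, and the other immediately after five strips, without prior swabbing. Give the four follow-up patches fifteen strips and leave them unswabbed until their visits. Process moistened blank swabs alongside the samples. An intermediate depth is very likely the safer reference, though five is a judgement rather than a known optimum.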